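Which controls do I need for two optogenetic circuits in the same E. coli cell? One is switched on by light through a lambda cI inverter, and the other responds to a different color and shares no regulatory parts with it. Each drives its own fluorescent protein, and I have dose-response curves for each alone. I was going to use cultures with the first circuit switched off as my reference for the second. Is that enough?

Best answer: Add a strain carrying the first sensor without its inverter, and write down the expected cI level under every lighting condition before choosing a reference. Your "off" cultures are the ones making the most repressor. High cI can lower expression from a neighboring circuit that has no intended cI target, so your baseline may already be suppressed. Thinking only about competition for ribosomes would lead you to expect the opposite.

Cross several intensities of both colors, including zero, and read both reporters. Subtract background and divide by OD. At a setting where the second circuit is active, divide its signal with the inverter's output on by its signal with that output off. Values above one point toward repressor-associated suppression, and values below one point toward output burden. A value near one may conceal both.

Then run the same illumination on the added strain. Losing the dependence implicates the inverter, but does not show that cI binds the other promoter. Removing the inverter also flips the light response and can cut peak output severalfold, so the loads differ. This behavior has limited support and does not occur in every pairing, which is why you should check yours.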